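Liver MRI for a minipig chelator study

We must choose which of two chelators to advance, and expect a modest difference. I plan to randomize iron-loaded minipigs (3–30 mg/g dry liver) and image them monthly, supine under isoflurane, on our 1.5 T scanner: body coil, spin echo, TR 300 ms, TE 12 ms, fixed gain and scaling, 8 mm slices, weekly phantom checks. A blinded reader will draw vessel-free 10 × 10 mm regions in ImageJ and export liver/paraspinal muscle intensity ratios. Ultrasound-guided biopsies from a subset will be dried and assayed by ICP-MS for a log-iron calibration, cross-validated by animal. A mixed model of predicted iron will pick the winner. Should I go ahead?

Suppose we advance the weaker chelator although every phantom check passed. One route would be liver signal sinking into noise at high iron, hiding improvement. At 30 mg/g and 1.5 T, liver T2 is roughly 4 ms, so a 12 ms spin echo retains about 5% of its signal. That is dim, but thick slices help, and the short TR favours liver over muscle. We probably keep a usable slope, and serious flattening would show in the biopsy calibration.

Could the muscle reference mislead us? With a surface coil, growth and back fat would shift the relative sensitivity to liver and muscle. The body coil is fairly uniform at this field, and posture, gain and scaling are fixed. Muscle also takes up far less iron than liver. So the reference is unlikely to favour either arm. But scatter alone could make us pick the wrong drug when the true difference is modest, and if the setup is that stable, what do we gain by dividing at all?

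The ratio exists to cancel changes in scanner scaling, which we have largely prevented and will monitor weekly. In return it passes every fluctuation in the muscle reading into predicted iron. Muscle has a long T1, so at TR 300 ms it gives only a small part of its full signal, and noise, fat content and region placement can all move it independently of liver iron. We may well be adding more error than we cancel. The phantom would not show this, and if the reader exports only ratios, we will have nothing to compare them with. How much precision is at stake is uncertain, but the planned biopsies can tell us without another scan.

I would go ahead, saving the liver and muscle means separately. Calibrate log iron on liver signal alone and on the ratio, and compare errors in held-out animals across 3 to 30 mg/g while still blinded. Liver signal alone should feed the mixed model unless the muscle reference demonstrably lowers that error.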